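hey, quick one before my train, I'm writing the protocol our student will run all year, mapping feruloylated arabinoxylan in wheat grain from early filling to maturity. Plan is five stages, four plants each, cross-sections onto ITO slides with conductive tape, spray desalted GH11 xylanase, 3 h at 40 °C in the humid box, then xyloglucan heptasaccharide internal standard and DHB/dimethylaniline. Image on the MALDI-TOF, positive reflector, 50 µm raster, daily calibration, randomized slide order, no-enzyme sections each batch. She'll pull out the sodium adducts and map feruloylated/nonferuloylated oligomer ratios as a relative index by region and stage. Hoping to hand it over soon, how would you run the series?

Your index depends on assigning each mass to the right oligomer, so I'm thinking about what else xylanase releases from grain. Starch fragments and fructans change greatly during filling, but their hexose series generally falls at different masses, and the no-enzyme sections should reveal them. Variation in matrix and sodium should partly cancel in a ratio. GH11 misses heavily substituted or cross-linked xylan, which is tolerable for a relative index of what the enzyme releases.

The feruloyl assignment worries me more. Those peaks may be weak, so what strong neighbours could spill into them? Ferulate adds 176.047 Da, while a pentose plus an acetyl, a common xylan substituent, adds 174.053 Da. That neighbour's M+2 isotope sits about 0.01 Da from the target, unresolved on an ordinary TOF and absent from no-enzyme sections.

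Whether it is large enough to matter is something only measurement in this tissue can show. On the limited evidence available, young wheat arabinoxylan is so heavily acetylated that these isotopes mask the feruloylated peaks, although mature grain is spared. Your early stages could look falsely rich in ferulate.

I'd spray a ferulate-sparing acetylxylan esterase, such as a CE6, with the xylanase at every stage. Have her first compare the youngest sections with and without it, increasing the dose until acetylated m/z 743 and 875 are gone while feruloylated 745 and 877 persist, and then run the series at that dose.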